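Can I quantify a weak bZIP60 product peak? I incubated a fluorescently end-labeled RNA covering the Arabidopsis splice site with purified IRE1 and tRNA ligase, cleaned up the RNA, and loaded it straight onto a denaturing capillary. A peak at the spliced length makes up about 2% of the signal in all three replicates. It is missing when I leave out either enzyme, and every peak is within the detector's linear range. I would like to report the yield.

Yes, integrate the peaks and report the yield in the usual way.

A faint spliced-size bZIP60 peak does deserve suspicion when it comes from RT-PCR. Amplifying across the splice site can create that product from unspliced template, probably because of the double hairpin. In those assays, you amplify genomic DNA alongside the samples and subtract its signal.

You loaded the labeled RNA itself, however. No polymerase copied it between the splicing reaction and the detector, so a PCR artifact cannot be present, and a genomic DNA control would tell you nothing. Your reactions lacking an enzyme are the appropriate blanks, since they contain the same substrate and went through the same handling.

Each labeled molecule carries one dye, so peak areas can be compared without a length correction. Divide the spliced area by the sum of all labeled RNA peaks, including any cleaved but unligated fragment, and multiply by 100. Your signals are linear, so that percentage is valid. Give the mean and spread of the three replicates, and show the control traces beside them.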